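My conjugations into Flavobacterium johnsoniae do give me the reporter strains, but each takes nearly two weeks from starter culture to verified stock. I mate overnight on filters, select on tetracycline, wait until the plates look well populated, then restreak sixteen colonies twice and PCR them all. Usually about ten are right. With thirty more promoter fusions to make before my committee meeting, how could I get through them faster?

Pick earlier, carry four colonies instead of sixteen, and run the constructs in overlapping batches. With ten in sixteen correct, four picks give you about a 98% chance of at least one good clone, so you would expect to go back for perhaps one of the thirty.

Waiting for well populated plates probably costs you both time and accuracy, since late colonies are more likely to be background as the tetracycline decays. Pick the first distinct yellow colonies, usually after two to three days at 30°C. Use fresh plates kept in the dark, typically with 20 µg/mL tetracycline, and a rich medium such as CYE to limit gliding and keep colonies separate.

Streak once on selection, then use one isolated colony for both PCR and an overnight selective culture, and freeze the positives the next morning. Don't rely on PCR straight from the mating selection plate, where donor DNA can give false positives. Use one vector primer and one promoter-specific primer to catch mix-ups too. Streak each culture on LB at 37°C to check for E. coli, and reserve a second purification for any that look mixed.

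That puts starters on day 0, mating on day 1, plating on day 2, streaking on day 4 or 5, PCR on day 6 or 7 and freezing on day 7 or 8. Three batches of ten, started three or four days apart, should finish in under three weeks. One recipient culture serves a whole batch, and sequencing the plasmids beforehand avoids mating a bad construct.

You can also replace filters with spots of washed, concentrated cell mixture on dry mating agar, but compare the two on a couple of constructs first. Keep the selection plates in the fridge as your fallback, and freeze two clones per fusion where you can. If the fusions integrate into the chromosome, check an integration junction and keep the second streak.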